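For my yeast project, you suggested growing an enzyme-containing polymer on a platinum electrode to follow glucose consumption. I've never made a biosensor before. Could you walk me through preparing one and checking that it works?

The simplest version traps glucose oxidase in poly(o-phenylenediamine). The enzyme makes peroxide from glucose, and the platinum turns that into a current. You'll need a potentiostat, an Ag/AgCl reference and a platinum counter electrode. The day before, make 1 M glucose so its two forms can equilibrate.

Polish a platinum disk with 0.05 µm alumina and rinse well. Dissolve o-phenylenediamine to 300 mM in nitrogen-purged PBS, using gloves and a hood because it's toxic, then gently add 5 mg/mL enzyme. Using much less o-phenylenediamine can trap too little active enzyme, though not in every setup, so compare glucose responses if you cut back. Soak the electrode for 10 minutes and apply +0.7 V for 15 minutes. The current should fall as the invisible film seals the surface. Rinse and refrigerate in PBS overnight.

To test it, hold +0.7 V in stirred, air-saturated PBS until the baseline flattens, usually within an hour. Add glucose in 1 mM steps and plot each plateau against concentration to find the linear range. If nothing happens, add 20 µM peroxide. A response means too little active enzyme, so overcoat with enzyme and BSA crosslinked with glutaraldehyde. No response suggests a connection or electrode problem.

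For the yeast, spin down samples promptly and dilute the supernatant about fiftyfold in PBS, less as glucose falls. Medium with 2% glucose (111 mM) would saturate the sensor, and cultures deplete the oxygen it needs. Check glucose-free medium as a blank, and rerun a standard every few samples.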